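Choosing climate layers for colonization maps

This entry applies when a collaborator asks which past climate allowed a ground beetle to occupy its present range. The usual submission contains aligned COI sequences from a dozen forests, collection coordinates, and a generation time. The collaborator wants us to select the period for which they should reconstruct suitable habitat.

1. Fit Arlequin's spatial expansion model to each variable sample of ten or more beetles, and draw the fit over the observed mismatch distribution. A passing test cannot select a period, because τ may follow the larger of two nonzero peaks.

2. Combine forests with no major barrier between them, then look for the combined peaks in individual forests. Pooling recovers peaks lost locally, but can also create them through structure.

3. Accept τ and its bootstrap interval if one nonzero peak recurs and fits. Never average two groups of estimates, since that could select a climate in which nothing happened.

4. If two peaks recur, run 1,000 spatial coalescent replicates each of one and two expansions, matching sample sizes. Check means, 95% envelopes, and individual runs, because the history must also explain variation among forests.

5. Choose layers for every supported peak using years = mode × g/(2μL), for generation time g in years, per-base, per-generation rate μ, and length L. Cover all plausible rates, since halving μ doubles the age.

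6. Label a two-period choice tentative and request nuclear data, because old subdivision can look similar.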